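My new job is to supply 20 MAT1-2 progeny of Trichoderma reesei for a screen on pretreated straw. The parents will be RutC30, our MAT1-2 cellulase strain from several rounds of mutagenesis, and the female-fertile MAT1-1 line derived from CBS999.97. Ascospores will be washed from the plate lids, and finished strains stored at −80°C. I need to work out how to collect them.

I'm being asked for a quota of one genotype, drawn from whichever offspring of a mutagenized strain manage to grow. Meiosis deals out alleles evenly, but translocations and harmful mutations can make some of its products inviable. Anything inherited along with the damage is then underrepresented before I touch a needle.

For these parents, the underrepresented allele happens to be MAT1-2, probably for that reason. Forty isolates would leave me with around 11, little more than half the order.

I must work from the frequency among all viable progeny, which is about 0.27 for this particular pair. The MAT1-2 "bias" in strong producers only means more than that low share. Twenty divided by 0.27 is 74, but that would fall short nearly half the time, so I'll aim for 100 established isolates, giving about 95% assurance.

I'll sow about 30 ascospores per water-agar plate, wait at least 48 hours at 30°C, and pick small and large germlings alike, adding enough to cover purification losses. After typing against both testers, I'll compare my fraction and its interval with 0.27.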